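To learn whether a DNA-unwinding enzyme needs ATP, you test it with and without that fuel. Yet a shortened enzyme can work with none added, probably because it carries bound nucleotide through purification. Further dialysis brings out the requirement. In general, leaving something out doesn't guarantee an untreated control.

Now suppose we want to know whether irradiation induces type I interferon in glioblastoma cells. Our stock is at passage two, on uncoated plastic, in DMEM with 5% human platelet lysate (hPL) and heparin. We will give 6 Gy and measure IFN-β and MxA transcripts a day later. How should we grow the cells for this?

Notice that even our controls would sit in a complex biological material. When the surroundings already provide a stimulus, controls read high and the treatment seems to add little. The sham-irradiated flask is our tube without ATP, and hPL is its unlisted fuel, so we could underrate radiation. Here, though, the source is renewed at every feed, and washing won't do.

hPL can itself activate interferon signalling in glioblastoma cells, raising phospho-IRF3, IFN-β and MxA, and signalling persists even at 2.5%. So move the cells into 10% fetal bovine serum (FBS) without heparin, allowing two or three passages as a first guess. Compare unirradiated cells with parallel cultures in hPL and in FBS plus heparin. Irradiate in FBS once its baseline is low and stable and added interferon clearly raises MxA.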